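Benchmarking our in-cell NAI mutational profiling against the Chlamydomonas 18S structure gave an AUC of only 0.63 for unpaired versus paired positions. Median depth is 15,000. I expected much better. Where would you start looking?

I'd start by splitting the AUC and the treated and DMSO mutation rates by base, after checking that your numbering matches the reference structure. NAI reports unevenly across bases, and if you used TGIRT-III, adenine can be the weakest, making unpaired As look paired. If individual bases score well, normalize each separately and check that the overall AUC improves.

If treated rates barely exceed DMSO, modification or detection is weak. Try fresh NAI at 100 mM for 15 minutes and SuperScript II with 6 mM manganese.

Otherwise, suspect the ribosome itself, since proteins and tertiary contacts protect many unpaired positions. Rescore using only solvent-accessible nucleotides.

The most useful next experiment is probing gently extracted, deproteinized RNA. A clear improvement points to protection or poor uptake, and a wall-deficient strain can test uptake. If both score poorly, try 2A3 or DMS. More depth is unlikely to help.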